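# A nanobody can give a band on a denaturing western yet bind only a heterodimer

When you identify an antibody's target by western blot, it is natural to assume that SDS-PAGE destroys complexes, so a band must reflect an epitope on one polypeptide. You then test purified candidates one per lane and, if all are blank, suspect a modification, a variant or an unrelated protein. That approach can miss the real target.

The llama nanobody chromatibody detects a band near 15 kDa, about the size of one histone. Yet on a denaturing western, it gives signal where the H2A–H2B heterodimer is loaded and none with single core histones. In an overlay, where blotted histones are incubated with a soluble histone before probing, signal appears only when H2A and H2B are combined. In ELISA, it reproducibly binds H2A–H2B dimers and mononucleosomes, but not individual core histones or H3–H4 tetramers.

One plausible guess is that H2A and H2B overlap on the gel and reassociate on the membrane as SDS is removed, although histone could instead leach off and rebind during incubation.

The blot behavior is known from unquantified images for this one nanobody. Whether it extends to other nanobodies, other complexes or partners that migrate far apart isn't established. Testing single subunits still works for an antibody whose epitope needs no partner, such as a conventional H2B antibody that binds both H2B alone and the dimer.

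If your candidate has a natural partner, run the heterodimer alongside the single subunits. For chromatibody, this reveals reactivity that single histones miss. Use matched amounts, and include the sample that gave the original band.

Confirm partner dependence by overlay and by ELISA on single subunits and assembled complexes, coating plates at 10 µg/ml. Both assays distinguish binding to H2A–H2B from binding to either histone alone. You need purified subunits for both, plus complexes for the ELISA.

If you have no assembled complex, still compare the subunits alone and together on the blot. The first thing to try is an equimolar mixture, under the gel conditions that gave the original band so that any overlap is preserved. Whether a fresh mixture works as well as the assembled dimer isn't established.

Let that comparison decide your next step. If one subunit gives signal alone, no partner is needed. If only the pair gives signal, confirm by overlay and ELISA before naming the complex as the target. If all purified lanes are blank, run a native binding assay before pursuing modifications or other proteins.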